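A microbial ecologist would naturally trust a genus assignment that several tree-building methods support. But they all read one sequence alignment, and among close relatives a few misplaced bases can send every method to the wrong genus.

Parasitologists meet something similar with Giardia in pets. Two PCR assays can report an animal-adapted type while missing a human-infective type beside it, probably because both favour the same member of the mixture. In both fields, one error gets counted as several confirmations.

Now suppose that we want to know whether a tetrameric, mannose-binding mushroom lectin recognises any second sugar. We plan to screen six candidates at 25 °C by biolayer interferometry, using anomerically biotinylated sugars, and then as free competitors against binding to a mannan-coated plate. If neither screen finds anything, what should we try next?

Ask first whether one circumstance could silence both screens, because then their agreement adds little. The sensor needs a pocket that tolerates a tether. The plate reports only on sites that hold mannan. A separate pocket enclosing the anomeric hydroxyl would be our overlooked parasite, and running a glycan array would be building another tree from the same alignment.

We don't know that this lectin has such a pocket, but a sugar that fails both screens can bind as tightly as the main ligand. So try the free sugars by titration calorimetry, injecting 20–50 mM sugar into roughly 50 µM protein in matched buffer. Include mannose, subtract dilution heats, and repeat flat titrations at another temperature before declaring any candidate a non-binder.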